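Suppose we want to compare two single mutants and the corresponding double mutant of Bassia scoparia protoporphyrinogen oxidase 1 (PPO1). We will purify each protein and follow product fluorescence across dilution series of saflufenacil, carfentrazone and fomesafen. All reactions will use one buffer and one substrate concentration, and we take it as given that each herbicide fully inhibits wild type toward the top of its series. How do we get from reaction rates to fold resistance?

Begin with what generates the signal. Fluorescence rises as the enzyme makes product, so the initial slope, minus a no-enzyme blank, gives the rate v. Dividing by the solvent-only rate v₀ gives the fraction of activity remaining. At inhibitor concentration I, with slope factor h,

v/v₀ = 1 / [1 + (I/IC50)^h].

A resistant enzyme shifts this curve toward higher concentrations, which gives

fold resistance = IC50(mutant) / IC50(wild type).

The ratio requires a wild type that responds. That requirement can fail when the signal is growth of yeast carrying this enzyme. On plates, saflufenacil acts more strongly at pH 3, carfentrazone acts more strongly at pH 6, and surface-applied fomesafen stops growth at neither. A common pH can then leave wild type growing alongside the mutants, and each compound needs its conditions chosen against wild type.

Here the proteins are purified, and all three compounds inhibit wild type in the chosen buffer. Every ratio therefore has a measurable denominator. Keep the single buffer, fit replicate curves, and compare the single and double mutants by their IC50 ratios.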